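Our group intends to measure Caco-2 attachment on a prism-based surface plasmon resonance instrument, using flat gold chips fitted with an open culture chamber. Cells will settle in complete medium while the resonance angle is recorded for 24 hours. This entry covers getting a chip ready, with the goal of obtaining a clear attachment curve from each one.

1. Coat the chip with 100 µg/mL polyethyleneimine (PEI) for two hours at 37°C. On nanocup plates, PEI gives better Caco-2 attachment and signal than bare gold, making it the first thing to try on flat chips.
2. Rinse twice with sterile water, because dissolved PEI harms cells.
3. Match the density per area of 20,000 cells in a 96-well plate well, since half that gives sparse nanocup signals.
4. Run a bare chip for comparison, because labs' results differ and the benefit on this instrument is unproven. Continue with PEI if signal and coverage improve and viability holds.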